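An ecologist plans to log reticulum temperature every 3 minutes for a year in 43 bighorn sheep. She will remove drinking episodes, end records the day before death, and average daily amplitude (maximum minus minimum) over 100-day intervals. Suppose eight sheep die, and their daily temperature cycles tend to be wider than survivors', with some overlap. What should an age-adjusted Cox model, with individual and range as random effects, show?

Let's start with the sheep's body heat and follow it to the hazard ratio. An animal short of energy tends to cool further at night, and one short of water tends to run hotter by day, so either hardship widens the cycle. The reticulum follows core temperature, with a little fermentation heat added and sharp dips when water arrives. We remove those dips, including their recovery tails, and are left with a reasonable body temperature trace.

Next we reduce up to 480 daily readings to two. Could discarding the rest manufacture an association? Extremes are sensitive to stray values, but a large body changes temperature slowly, so the peak and trough normally sit among many similar readings. We then average over 100 days, where even a spurious 2°C excursion adds only 0.02°C. To create a gap of a few tenths of a degree, such errors would have to recur often and mainly in sheep that later die. Nothing here suggests that, and a daily standard deviation would probably rank the animals much the same way.

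Could dying itself leak into the average? Ending records the day before death leaves out the final collapse and carcass cooling. Three earlier days of illness, each a degree wider, would add about 0.03°C to a full interval, though more to a shortened one. That is unlikely to explain a sustained difference.

Finally, the model compares each sheep that dies with those still at risk at that time. Eight deaths give little information about age or the random effects, but the overlap in amplitudes helps keep the estimate finite.

We should therefore expect a positive amplitude coefficient, meaning a hazard ratio above one, with wider daily cycles predicting higher mortality at a given age. The confidence interval will probably be broad, and whether it excludes one depends on the size of the gap. We would read amplitude as a marker of vulnerability, without claiming that it causes death.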